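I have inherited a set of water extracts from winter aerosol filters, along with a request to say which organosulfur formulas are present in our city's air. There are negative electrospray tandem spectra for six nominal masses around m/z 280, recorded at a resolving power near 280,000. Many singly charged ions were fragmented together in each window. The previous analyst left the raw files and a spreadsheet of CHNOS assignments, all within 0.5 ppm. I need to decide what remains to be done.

A quick write-up could credit sulfur compounds with signal that belongs to ions containing phosphorus, chlorine or fluorine. Dividing 280 by 280,000 gives me a peak width of 1 mDa, enough to blend different compositions into one smooth, accurate-looking peak. Checking only for subformulas would simply hand my assumptions back to me.

I'll start from the raw files, correct the mass scale with water and CO₂ losses, and leave formula-free peaks in place. Next I need Δm = precursor m/z − product m/z for every pairing in a window. I'll look these up among thousands of negative-ion reference losses, with P and halogens represented, allowing ±0.2 mDa until my standards suggest otherwise.

Sulfur losses ought to gather on sulfur formulas, but the disagreements interest me most. Repeated chlorine losses from a CHOS precursor, exceeding decoys at several tolerances, would make me flag it, reassign it and look for ³⁷Cl 1.9970 Da higher. I don't know how common this is in aerosol, and matches cannot prove parentage. Nor can I call a weak precursor pure because it matches little.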